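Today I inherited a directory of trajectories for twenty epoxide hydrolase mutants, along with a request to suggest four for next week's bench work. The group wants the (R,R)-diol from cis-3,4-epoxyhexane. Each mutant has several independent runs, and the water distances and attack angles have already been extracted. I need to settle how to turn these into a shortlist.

Ordinarily I would count near-attack conformations, whose weakness is that they miss effects arising only at the transition state. That becomes serious with bulky or conjugating groups on the reacting carbons, where I would turn to DFT clusters. Here those carbons carry only small, saturated ethyl groups, so counting should serve.

I'll apply the same cutoffs throughout, calculate (wanted − unwanted)/(wanted + unwanted) from the counts, and check agreement between runs. The four best mutants that regularly reach reactive poses will go to the bench for ee measurements.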